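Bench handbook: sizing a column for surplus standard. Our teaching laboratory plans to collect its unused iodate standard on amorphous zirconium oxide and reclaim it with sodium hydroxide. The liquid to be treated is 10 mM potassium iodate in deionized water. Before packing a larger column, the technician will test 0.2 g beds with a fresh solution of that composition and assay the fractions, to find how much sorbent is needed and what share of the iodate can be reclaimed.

Testing with concentrated pure iodate misleads when the service feed is more dilute and contains sulfate, because it overstates capacity and can understate recovery. Here the service feed is itself pure 10 mM iodate, so the ordinary test is representative.

1. Load the solution until effluent iodate settles at the feed level, so that the bed reaches capacity.
2. Rinse with about 15 mL of deionized water to clear unbound iodate. Subtract the iodate in the effluent and rinse from the total fed to obtain the amount bound.
3. Pass 0.1 M NaOH until release is negligible, since stopping early would understate recovery. Divide stripped by bound iodate.
4. Expect roughly a tenth to a fifth to stay behind, as it will in service. Measure iodine on one spent bed to confirm that the shortfall is on the solid.
5. To assess reuse, wash another bed, pass 0.1 M HCl until outlet and inlet pH match, and rinse briefly. Run about four cycles, keeping the first separate because fresh sorbent can behave differently.
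6. Size the column from these results, allowing for the residue.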